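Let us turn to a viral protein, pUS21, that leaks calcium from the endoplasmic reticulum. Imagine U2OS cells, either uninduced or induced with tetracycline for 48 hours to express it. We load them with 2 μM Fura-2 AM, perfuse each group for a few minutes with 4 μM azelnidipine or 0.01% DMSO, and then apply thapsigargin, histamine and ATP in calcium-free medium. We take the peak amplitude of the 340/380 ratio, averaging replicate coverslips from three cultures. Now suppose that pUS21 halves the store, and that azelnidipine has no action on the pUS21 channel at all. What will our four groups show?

I start with what Fura-2 was developed for: mammalian cells that cleave the ester, retain the dye in the cytosol and contribute little ultraviolet-excited fluorescence. U2OS cells meet those conditions. With external calcium absent and reuptake blocked by thapsigargin, the agonist-driven peak should reasonably track the releasable store.

Could azelnidipine shift resting calcium enough to distort that peak? Its usual target is the L-type channel, which contributes little to resting influx in these non-excitable cells. To hide a twofold difference, it would have to substantially refill the depleted store or move the baseline towards dye saturation within minutes. Neither seems likely, and measuring the rise above each trace's own baseline handles a small offset.

I also wonder whether the drug preserves the low optical background, since dihydropyridines absorb near the excitation wavelengths and some fluoresce. Absorption at 4 μM across a shallow chamber should be negligible. Fluorescence from accumulated drug could alter the ratio somewhat, which dye-free cells would reveal, but it would affect induced and uninduced cells alike and should not mimic selective rescue.

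So I expect two high groups and two low ones. Uninduced cells will give a full peak with either DMSO or azelnidipine, and induced cells will give roughly half that rise with either treatment. The fraction need not be exactly half, because buffering, extrusion and the ratio's response are not perfectly linear. The pUS21 deficit will persist under azelnidipine, correctly indicating no rescue.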